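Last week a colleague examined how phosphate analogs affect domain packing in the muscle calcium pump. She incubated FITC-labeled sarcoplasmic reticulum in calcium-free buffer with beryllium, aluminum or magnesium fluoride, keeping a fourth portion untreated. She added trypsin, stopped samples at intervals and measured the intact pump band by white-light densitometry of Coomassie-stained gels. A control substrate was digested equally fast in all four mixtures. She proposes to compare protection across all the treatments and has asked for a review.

Her comparison is sound, including the aluminum sample. Combining FITC with aluminum fluoride is a concern when conformation is inferred from the dye's emission, since nonspecific quenching can then pass for domain movement. She measured Coomassie staining, which reports how much intact protein remains regardless of whether fluorescein glows. Her control substrate also addresses the ordinary worry that an additive might inhibit trypsin itself.

She should finish the analysis as planned. After subtracting local background, she should divide each intact band by its own zero-time band, making sure that the intensities lie within the linear range. Where loss is approximately exponential, she can fit the remaining fraction to exp(−kt). The protection factor is then k for untreated membranes divided by k for the analog, reported with its spread across independent digests. A band that barely declines supports only a lower bound.

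Greater protection means that cleavage sites are less accessible or less flexible. Similar protection by two analogs is compatible with similar domain packing, although it does not prove that their structures are identical.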